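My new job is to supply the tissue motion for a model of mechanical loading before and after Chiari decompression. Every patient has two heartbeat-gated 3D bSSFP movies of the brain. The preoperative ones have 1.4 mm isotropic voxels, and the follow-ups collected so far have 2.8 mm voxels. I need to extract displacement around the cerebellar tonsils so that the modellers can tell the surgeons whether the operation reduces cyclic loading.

Most people would first resample both visits to one matrix, smooth equally in millimetres, and assume that bigger voxels could only dampen motion. I cannot rely on that. I will be using phase-based optical flow, which effectively divides temporal phase change by spatial phase gradient, both derived from image intensity. Blur need not reduce that ratio, and fluctuating brightness where tissue and cerebrospinal fluid mix may register as movement. Past about 1.8 mm, estimates can rise despite matched processing. A real surgical improvement could be hidden before the model even runs.

My priority is therefore to request follow-ups acquired at 1.4 mm. I will pad those and the baselines to a shared matrix, apply a six-orientation complex steerable pyramid, and keep cardiac harmonics one to four. I will fit ∇φ·u = Δφ across the two finest levels, weighting by squared amplitude and a Gaussian with σ = 6 mm.

Support for the bias is only qualitative, so I cannot divide it out. The 2.8 mm scans stay aside unless a volunteer imaged both ways agrees within repeat-scan variation.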